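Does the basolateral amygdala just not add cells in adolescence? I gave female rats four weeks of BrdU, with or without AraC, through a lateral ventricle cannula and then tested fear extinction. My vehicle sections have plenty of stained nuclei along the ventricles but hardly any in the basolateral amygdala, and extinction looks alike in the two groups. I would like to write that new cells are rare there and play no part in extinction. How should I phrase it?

**Best answer:** Neither claim follows yet, because you would see the same pattern if the drugs never got there. Ventricular BrdU and AraC work mostly on progenitors close to the ventricles, probably because clearance limits their spread. Running the pump for four weeks does not seem to overcome that. Your stained ventricular borders show that the antibody works, but they cannot vouch for drug exposure in the amygdala.

This concern rests on qualitative observations in lateral regions of the rat brain, including the medial amygdala, and there is no known cutoff distance. Here is how to check your own nucleus.

1. Unless you know that its progenitors divide beside a ventricle, plan as though the infusion misses them.
2. Set up a pilot with only AraC or vehicle in the pumps. Give both groups intraperitoneal BrdU once a day for the whole infusion. People generally use 50–200 mg/kg, though that range is only a starting point. Pick the smallest dose that labels reliably and leaves weight gain normal. Daily pulses miss some divisions, so use the counts only for comparisons.
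3. Count the basolateral amygdala and a periventricular positive control in the same brains. The anteroventral periventricular nucleus will do.
4. Work out knockdown = 1 − (mean AraC count ÷ mean vehicle count) separately for the two sites.
5. If both are reduced, repeat the extinction experiment. If neither is, troubleshoot the delivery and AraC dose. If only the control is, your pump is fine but probably isn't reaching the relevant progenitors. You could then try infusing locally, which must be validated in turn, or study a different region.

Please don't stop once the injections give you labeled cells. You can have excellent labeling while AraC's effect in the amygdala remains near zero. Until you demonstrate a reduction there, unchanged extinction has no bearing on what those cells do.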